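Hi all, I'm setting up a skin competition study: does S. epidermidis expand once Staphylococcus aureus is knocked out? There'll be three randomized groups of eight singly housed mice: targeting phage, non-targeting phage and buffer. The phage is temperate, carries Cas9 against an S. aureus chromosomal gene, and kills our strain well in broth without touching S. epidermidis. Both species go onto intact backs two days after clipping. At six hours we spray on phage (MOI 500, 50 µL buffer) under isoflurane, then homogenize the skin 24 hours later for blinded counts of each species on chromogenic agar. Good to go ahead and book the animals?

The evidence for killing comes from broth, where S. aureus is wet, well fed and growing, and phage can diffuse freely. After six hours on intact mouse skin, the same strain is likely to be drier, less active and partly sheltered in follicles. Cas9 killing requires the phage to reach a cell and inject its DNA, and the cell must then express the nuclease and guide. A 50 µL spray may dry before much of that happens. An MOI of 500 supplies plenty of particles, but cannot make them move across dry skin or make inactive cells produce protein.

That risk bears directly on the question. If S. aureus is barely reduced, unchanged S. epidermidis counts say nothing about competition. The plates would reveal the failure, but only after all 24 mice had been used.

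Much of the remaining design is sound. Non-targeting phage controls for effects of the temperate vector itself, single housing prevents transfer between mice, and two days lets clipping irritation settle. Direct harm to S. epidermidis is unlikely given the broth result, and anesthesia is shared by all groups. However, leftover phage could resume killing once the skin is homogenized and plated, making a failed treatment look successful.

Hold the full booking and run a small pilot, about three mice each for targeting and non-targeting phage, with the planned inoculation and spray. Process the samples cold in citrate-containing buffer and wash the cells before plating to limit killing after harvest. If S. aureus falls substantially, say a hundredfold, book the study with that processing. If it does not, switch to a vehicle that keeps the site moist, such as a hydrogel, in all groups, and book once that gives clear depletion on skin.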